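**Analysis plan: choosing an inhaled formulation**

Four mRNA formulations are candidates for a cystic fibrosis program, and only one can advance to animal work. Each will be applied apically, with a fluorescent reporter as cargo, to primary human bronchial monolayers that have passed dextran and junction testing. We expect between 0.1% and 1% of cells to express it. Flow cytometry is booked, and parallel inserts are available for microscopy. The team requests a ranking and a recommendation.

At frequencies this low, the ranking could be decided by unpolarized cells lying on the epithelium, which barrier testing does not detect. A formulation that favors them could win by flow cytometry, or by top-layer counting, while barely entering polarized cells.

Candidates will therefore be ranked on 100 × integrated positives / all integrated cells. We will acquire confocal stacks of preselected fields at 1 µm spacing or finer, with nuclei, ZO-1 and E-cadherin labeled. A scorer will map the sheet without the reporter channel, then assign every positive from orthogonal views as integrated (sharing the junctional belt), overlying (above it) or ambiguous. Each class will be tabulated.

We will aim for 100 integrated positives per formulation, giving about ±20% relative counting precision. Candidates whose difference falls within the uncertainty, or reverses when ambiguous cells are included, will be considered tied.

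A formulation might also enter well and then provoke extrusion. Before discounting its overlying positives, we will examine earlier fixations, apical washes and overlying cell numbers on unexposed inserts. Evidence of entry followed by loss will accompany the recommendation. Flow results will contribute only if imaging shows that overlying cells add little.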